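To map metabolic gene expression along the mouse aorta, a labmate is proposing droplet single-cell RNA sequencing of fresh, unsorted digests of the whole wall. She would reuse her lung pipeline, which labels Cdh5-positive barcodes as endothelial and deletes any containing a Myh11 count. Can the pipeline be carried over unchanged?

Each barcode collects whatever RNA enters its droplet. By targeted single-cell RT-PCR, fresh mouse aortic endothelium shows low smooth muscle Myh11 throughout. Whether sequencing does too is unsettled, but her pipeline would then erase the population.

She should first plot normalized Myh11 in candidates against muscle from that digest. Mostly negative candidates justify her existing rule, and those overlapping muscle are ambiguous. If most are weakly positive and well separated, she should try a threshold in the gap, keeping cells below it when additional endothelial and muscle markers confirm their identity.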